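Anyone blotting an HA-tagged receptor would assume that anti-HA antibody sees all of it. Yet with certain tagging arrangements, the antibody can give a convincing band from the immature protein while missing the more plentiful mature form. The reason is unknown.

A botanist might likewise take weak phloroglucinol staining to mean that anthers lack lignin. But the stain mainly detects one residue of that polymer, and almost unstained anthers can retain their lignin, probably with an altered composition. In both cases, a reagent that recognises some forms makes the others seem absent.

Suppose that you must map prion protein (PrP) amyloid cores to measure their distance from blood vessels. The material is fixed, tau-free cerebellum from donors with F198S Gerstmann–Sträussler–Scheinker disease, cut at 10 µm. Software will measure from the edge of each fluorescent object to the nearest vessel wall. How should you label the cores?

This map will also contain only what one reagent recognises. The dye corresponds to the antibody or lignin stain, and this variant's amyloid to the form that might escape it. Unlabelled cores would drop off the map.

The oligothiophenes pFTAA and HS-84 label A117V plaques, but can leave F198S cerebellar cores dark. They add a further trap by lighting rims, probably of amyloid-β (Aβ), so you would measure from the wrong edge.

1. Use thioflavin S, without formic acid retrieval, and include known positive tissue.
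2. Stain neighbouring sections from each donor for Aβ and mid-region PrP. Terminal PrP antibodies miss cores.
3. Accept only cores positive for both thioflavin S and PrP.
4. Remove Aβ rims from the outlines before measuring, since thioflavin S binds them too.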